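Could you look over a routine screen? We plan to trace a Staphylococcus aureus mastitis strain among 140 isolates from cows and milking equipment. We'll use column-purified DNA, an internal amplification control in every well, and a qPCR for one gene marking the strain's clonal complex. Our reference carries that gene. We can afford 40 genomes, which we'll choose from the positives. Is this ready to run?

Most people would ask about PCR inhibition, but your internal control covers that. My concern is that one gene, verified in one isolate, decides who stays in the investigation. Narrow tests make variants of their target look like blanks. In hybrid fruit flies, an antibody that sees only one parent's version of a germ cell protein makes regions expressing the other version appear empty.

Your equivalent would be a close relative without the gene. Its internal control would amplify perfectly, and you might wrongly clear a milking unit. In Listeria, the clonal complex 9 marker lmo1118 can be present and absent within one clone. I don't know that your marker behaves this way, but your plan couldn't reveal it.

Before running, change the rule so that exclusion requires a clear assignment to another complex. Calibrate cycle threshold cutoffs on your own known positives and negatives at similar DNA input, placing each just above the true positives. Test negatives for the herd's other complexes, commonest first, and keep borderline results unassigned. Confirm the species of the remainder and reserve genomes for them. If any closely matches your reference, look in its raw reads to see whether the gene is really missing.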